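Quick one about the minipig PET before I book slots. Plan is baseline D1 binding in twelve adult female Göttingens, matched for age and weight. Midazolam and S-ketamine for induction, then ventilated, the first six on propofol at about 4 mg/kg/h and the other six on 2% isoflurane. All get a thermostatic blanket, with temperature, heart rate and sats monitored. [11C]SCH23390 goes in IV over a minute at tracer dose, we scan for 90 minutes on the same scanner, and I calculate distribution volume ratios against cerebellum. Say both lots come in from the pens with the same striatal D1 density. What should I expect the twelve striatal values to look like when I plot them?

The split between propofol and isoflurane is what stands out. At 2%, isoflurane dilates cerebral vessels, whereas propofol lowers cerebral blood flow, so tracer delivery will differ between your two lots. If that were all, and the kinetics were well captured within 90 minutes, the cerebellar ratio would largely cancel it. But anaesthetics can also affect regional washout, dopamine signalling and receptor state, and cerebellum, with almost no D1, can't correct for a change in specific binding. Matching the animals and keeping them warm won't remove that either.

So even with identical receptor density, I'd expect two offset groups of six, possibly overlapping. My guess is that isoflurane will read higher, though I'm less sure of the direction and can't give you the size. The gap could easily pass for a biological difference, and anaesthetic is also tied to scan order.

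Book all twelve on one maintenance anaesthetic. If you need both, scan each pig under each in balanced order, and report the two baselines separately.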